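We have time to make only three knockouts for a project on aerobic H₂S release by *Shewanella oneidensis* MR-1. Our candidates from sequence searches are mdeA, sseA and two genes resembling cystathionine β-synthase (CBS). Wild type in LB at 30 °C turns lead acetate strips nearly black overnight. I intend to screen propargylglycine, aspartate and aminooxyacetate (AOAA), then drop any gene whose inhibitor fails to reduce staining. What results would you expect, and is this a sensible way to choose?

Screening only for reduced staining treats every candidate as a producer, and it would make you discard a gene that strongly affects release. Strips record production minus consumption. Your CBS-like genes encode the cysteine synthases CysK and CysM, which combine sulfide with O-acetylserine using pyridoxal phosphate. AOAA attacks that cofactor. With MdeA still supplying sulfide, expect AOAA to increase H₂S, even at 50 μM and even in LB.

1. Assign directions from the annotated reactions. MdeA and SseA are sources, while CysK and CysM are potential sinks.
2. Record your predictions. AOAA should darken strips, propargylglycine should remove most staining, and aspartate should do little.
3. Fix the exposure before screening, because your nearly black controls would make a rise look like no effect. Start with 2% lead acetate for about 20 hours, then reduce the time or culture volume until wild type is medium brown.
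4. Test 50 μM AOAA, 7.5 mM propargylglycine and 3 mM aspartate beside untreated cultures. Correct for cell density and use methylene blue to measure the size of each change.
5. Titrate whatever is active. At higher concentrations, AOAA may inhibit MdeA too and obscure the increase.
6. Spend your knockouts on mdeA, cysK and sseA, and complement each. Expect to lose roughly two thirds of the output without mdeA and to gain substantially without cysK.
7. Give AOAA to the cysK mutant. The drug's action on CysK is inferred from the similar deletion phenotype, so this check matters. Little additional rise would support it.
8. Make the sseA deletion in the mdeA background, and compare it with that parent in 10 mM cysteine. A minor source is easily hidden while the main one is active.

Keep your conclusions to aerobic growth of this species. Bacteria with a true CBS may respond to AOAA with a fall, and anaerobic sulfite or thiosulfate respiration uses separate reductases that need their own tests.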